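It is easy to assume that a protein whose usual band vanishes from an immunoblot has all moved into the larger bands that appear above it. After oxidant treatment, however, most may still be at its original size, unseen, probably because a reversible modification conceals the antibody's site. In general, lost signal shows that material has moved only if what remains is as detectable as before.

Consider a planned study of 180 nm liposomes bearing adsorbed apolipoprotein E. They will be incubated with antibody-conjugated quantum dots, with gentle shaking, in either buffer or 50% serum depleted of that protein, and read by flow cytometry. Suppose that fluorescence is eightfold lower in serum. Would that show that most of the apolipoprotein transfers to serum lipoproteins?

Here also, relocation is being deduced from a fall in binding, after a treatment that could cover the target and thereby make it seem scarce. The liposome corresponds to the original band, the lipoproteins to the upper bands, and serum to the oxidant. Transfer may be real and still be greatly overestimated, although the chemistry of concealment would differ.

On polystyrene and silica, 50% depleted serum reduces labelling to roughly 5–20% while the epitopes remain attached, probably because loosely associated proteins screen them. Whether liposomes do the same must be checked by changing the order of additions.

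First concentrate the liposomes until each event includes enough to scatter above a probe-only blank, and match that concentration in all tubes. Using saturating probe, label serum-exposed liposomes after returning them to buffer. Recovery would show that the protein stayed, whereas a lasting deficit calls for a gel to look for exchange or further adsorption. Next read prelabelled, washed liposomes in serum, where undiminished fluorescence would exclude optical interference. If both controls reach the buffer level, and free apolipoprotein is negligible, report hindered binding rather than transfer.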